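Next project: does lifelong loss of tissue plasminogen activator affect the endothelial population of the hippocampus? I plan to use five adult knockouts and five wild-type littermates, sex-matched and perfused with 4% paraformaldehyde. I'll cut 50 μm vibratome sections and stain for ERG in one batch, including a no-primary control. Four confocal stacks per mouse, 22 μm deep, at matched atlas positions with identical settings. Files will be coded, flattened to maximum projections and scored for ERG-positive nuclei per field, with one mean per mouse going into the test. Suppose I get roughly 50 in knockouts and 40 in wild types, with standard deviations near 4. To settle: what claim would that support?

Let's start with where counting nuclei per field works best: flat, thin material such as a cell monolayer, where nuclei don't overlap, we know which cells we're counting, and each field samples the same amount. We need to see whether a hippocampal stack shares those properties.

Flattening could merge nuclei that lie above one another. But endothelial nuclei are sparse and strung along vessels, and we have only 22 μm of depth, so overlaps should be occasional. They would also cost the denser group slightly more, shrinking our difference. ERG is a good endothelial nuclear marker in brain, and matched positions and equal depths give us comparable volumes.

Next, a monolayer fills its field, whereas our cells occupy only the vessels. Could knockouts simply have more small vessels? They could, and 25% more vessel length with unchanged nuclear spacing would explain the whole result. But those vessels would be lined by real endothelial cells, so the tissue would still contain more per unit volume. That would explain our finding without undermining it. It only matters if we claim more cells per length of vessel.

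Finally, could the same cells be packed into less tissue? We would need about 20% less volume. Differential shrinkage on that scale is unlikely in identically fixed vibratome sections. A developmental difference in hippocampal size isn't measured here, so we should speak of density and leave total number open.

With five mice per group, our difference of 10 has a standard error near 2.5, giving t of about 4, p of about 0.004 and a 95% interval of roughly 4 to 16 nuclei per field. We can claim that adults with lifelong tPA loss have about 25% higher density of ERG-positive endothelial cells in the sampled hippocampal regions. Whether that reflects more vessels or more closely spaced nuclei is a follow-up question for a vessel co-stain.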